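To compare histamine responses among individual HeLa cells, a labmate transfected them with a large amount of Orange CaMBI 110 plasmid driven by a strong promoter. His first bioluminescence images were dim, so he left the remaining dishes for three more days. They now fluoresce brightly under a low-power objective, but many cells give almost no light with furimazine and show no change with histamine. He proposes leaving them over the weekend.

Inspect the fluorescence at high magnification before waiting any longer. Excess Orange CaMBI 110 forms puncta, and cells containing them stay fluorescent while losing most bioluminescence and their response. If he sees puncta, he should transfect fresh cells and image sooner, or try less plasmid. Only faint, diffuse cells justify another day.

The best day for transfected HeLa cells is not established, so he should count punctate cells daily and record as soon as diffuse cells in a spare dish respond measurably. He should exclude punctate cells before viewing traces and report their share.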